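In a heterologous Streptomyces host making a self-toxic product from an early-starting cluster, replacing native promoters with nominally constitutive ermEp1 derivatives can delay and prolong production. Product can appear roughly half a day later and keep accumulating for days after the parent peaks. Harvesting at the parent's optimum can therefore make a good producer look poor.

The cause of the delay is unknown. The synthetic promoters may switch on later, or transcription may start on time while product lags because of altered translation or precursor supply. Screening for producers of a toxic compound may also favor late starters.

The pattern is known from a few selected, coarsely sampled pamamycin-producing clones of S. albus J1074 in SGG medium. It shouldn't be assumed for a nontoxic product, and the same swap could advance production from a cluster that normally starts late. In any system, however, promoter strength at one time does not establish onset or duration, and a single harvest can misrank strains with different kinetics. By default, run one time course before fixing the harvest.

1. For a cluster with two main operons, randomize both promoters together and select on product. For pamamycins, in a host with an extra exporter gene copy, screening about a hundred clones at 90 h is workable. Most may make nothing, but the best can nearly double the total. Two strong promoters can instead enrich heavy congeners while lowering the total, so score the product you need.

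2. Include the native cluster and single promoter replacements as controls, because the full shift in congeners can require both replacements.

3. Grow the parent and two or three selected clones in triplicate from matched inocula. Measure each congener and biomass every 12 h from inoculation to 96 h, adding a sample at about 18 h. Report onset as the interval between the last negative and first positive samples.

4. If the curves shift or the rankings change, first try setting each strain's harvest separately, extending any culture that is still rising. If the cause matters, measure both operons' RNA around onset before blaming the promoters.

A single harvest is right when process length is fixed and only the titre at that time matters, when all strains are known to have reached a stable plateau, or when a routine culture gives enough material for structure elucidation. Otherwise, keep the parent's harvest time only if the time courses match.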